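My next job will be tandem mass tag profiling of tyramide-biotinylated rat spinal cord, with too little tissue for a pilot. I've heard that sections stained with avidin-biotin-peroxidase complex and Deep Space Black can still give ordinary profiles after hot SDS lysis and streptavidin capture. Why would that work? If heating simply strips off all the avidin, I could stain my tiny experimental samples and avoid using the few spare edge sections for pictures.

I can't give a settled reason. Hot detergent may denature avidin and release the biotin, but that is only a possible explanation. Nor is it known that stained tissue yields as much captured protein as unstained tissue. Staining might cause losses or shifts that disappear from view after normalization, or look small beside large group differences.

What is known is narrower. Relative abundances appear similar for broad cell-type comparisons in fixed mouse brain, at about 10 mg protein per sample. Without a mechanism, I have no argument that extends this to tiny cord samples, where a loss would matter more.

With extra tissue, I would split one biotinylated batch into at least two stained and two unstained aliquots. I'd lyse them identically, measure protein yield, capture equal inputs, and compare peptide amounts before looking at profiles. Agreement within replicate scatter on both would justify using stained samples.

Since I can't spare that much, I'll stain the edge sections for pictures, leave them out of the lysates, and profile only unstained cord.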